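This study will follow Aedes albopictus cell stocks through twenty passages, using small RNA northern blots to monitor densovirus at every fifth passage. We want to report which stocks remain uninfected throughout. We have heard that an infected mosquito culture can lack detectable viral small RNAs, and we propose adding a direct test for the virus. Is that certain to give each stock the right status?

Direct testing by RT-PCR is the right basis for assigning status, although it cannot guarantee freedom from virus or prove active replication. It can detect densovirus that small RNA sequencing misses entirely. That miss is known in a stock of Anopheles gambiae Mos55 cells, and its frequency is uncertain. For our different cells and blots, it is a reason to check before trusting a blank lane.

**Preparation.** At each sampling, we will divide total RNA into untreated, DNase I and RNase A aliquots to account for viral DNA carryover. Digests will contain 10 µg of RNA and run for 30 minutes at 37°C. They will then be heated to 65°C, extracted with phenol–chloroform and precipitated with isopropanol.

**Amplification.** Random-primed cDNA will be tested for two viral regions and a host ribosomal protein gene. Every run will include a known positive and controls omitting template or reverse transcriptase.

**Interpretation.** We will require agreement between the viral amplicons. Signal remaining after DNase and requiring reverse transcriptase will be scored as transcripts. Signal remaining after RNase will be scored as DNA, which can also be tested in a DNA extract.

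**Integrated sequence.** Viral sequence in the host genome also amplifies. Where the distinction matters, we will sequence small RNAs and plot any viral reads by position and strand, keeping 18–23 nt and 24–32 nt reads apart. Mainly antisense piRNAs from a restricted region would suggest an integrated fragment. We would first try PCR outside that region, though this cannot rule out a full-length insertion.

**Reporting.** Blot results and infection status will occupy separate columns, and a blank blot alone will count as undetermined. Only stocks with negative direct tests and working controls at every sampling will be reported as "densovirus not detected." Every confirmed positive will be analysed as infected, regardless of its blot.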